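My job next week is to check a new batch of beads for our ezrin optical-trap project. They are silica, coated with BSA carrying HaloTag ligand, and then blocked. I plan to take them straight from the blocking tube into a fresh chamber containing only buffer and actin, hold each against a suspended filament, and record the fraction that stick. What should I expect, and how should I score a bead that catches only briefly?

These beads never meet the fusion protein. If they had been incubated with HaloTag ezrin, I would be wary, because BSA-coated silica can then bind actin once even without the coupling ligand, inflating the count of properly anchored molecules. That would call for ligand-free beads incubated with the full fusion. Here there is no ezrin to adsorb, and I am asking only whether the blocked surface binds the filament. I expect little sticking if the blocking is good. I will count every bead that binds, even once, and report that fraction as surface background.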